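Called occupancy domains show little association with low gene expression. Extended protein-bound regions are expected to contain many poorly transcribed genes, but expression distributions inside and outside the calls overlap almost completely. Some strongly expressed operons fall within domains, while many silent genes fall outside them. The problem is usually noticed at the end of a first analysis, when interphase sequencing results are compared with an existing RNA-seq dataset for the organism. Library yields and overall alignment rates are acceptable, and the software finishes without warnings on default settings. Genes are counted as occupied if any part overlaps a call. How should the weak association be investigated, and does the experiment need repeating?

Reanalyse before repeating anything. The likeliest cause is RNA polymerase signal, since transcribed DNA also enters the interphase. If ribosomal protein operons are being called, check that polymerase ChIP subtraction was applied and rifampicin was used.

Next, tighten the overlap rule, which counts active genes that merely touch a domain. Require at least half the gene to be covered, test promoters separately, and compare against shuffled domains. Then check that the RNA-seq matches your strain, medium, growth phase and gene identifiers. Silent genes outside domains are normal, as many simply lack an inducer. In some species, though, silencer-bound DNA can be depleted from the interphase. If silent islands score negative before polymerase subtraction despite good input coverage, call negative domains too and test them separately.

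If replicates agree and known silenced or AT-rich regions are consistently enriched or depleted, keep the data and add matched RNA-seq or polymerase ChIP as needed. Repeat only if those checks fail or polymerase signal can't be separated, collecting RNA from the same cultures before rifampicin.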